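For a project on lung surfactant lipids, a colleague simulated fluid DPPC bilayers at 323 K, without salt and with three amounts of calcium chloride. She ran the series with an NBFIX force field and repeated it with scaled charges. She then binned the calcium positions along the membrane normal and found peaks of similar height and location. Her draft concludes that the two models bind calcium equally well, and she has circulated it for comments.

Count the calcium ions that actually touch lipid oxygens before drawing this conclusion. Binning by depth lumps them together with hydrated ions sitting between headgroups. Because NBFIX pushes calcium out of contact while letting it linger at that depth, similar peaks on DPPC are compatible with a large gap in binding.

The revision can use the existing trajectories. Take the phosphate and ester carbonyl oxygens of every lipid, and compute their radial distribution function with calcium in each model. Put the cutoff at the first minimum, about 0.325 nm, and try slightly different values to show that the result is stable. Frame by frame, mark an ion as bound if its nearest selected oxygen, under periodic boundaries, is inside the cutoff. This avoids counting an ion again for each lipid it holds. Average the number marked and divide by the lipids in both leaflets.

Next, multiply the ion-to-water ratio in the slab most distant from the membrane by 55.5 M. This bulk concentration will be lower wherever binding is stronger. Plot bound ions per lipid against it, with a point for each simulation and any suitable experimental isotherm. NBFIX is likely to fall well short of experiment, and charge scaling only a little short.

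Two checks should follow. Individual ions must bind and escape many times, as a flat count does not establish convergence. Also calculate S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, where θ is their angle to the normal. Compare the change from the salt-free bilayer with NMR at the same bulk concentration. Too small a change points to real underbinding.

The profiles can stay as supporting material. The draft should also confine its ranking to phosphatidylcholine. Phosphatidylserine would need its carboxylate oxygens counted, and NBFIX is not reliably the weaker binder there.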